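A control labelled inactive may only be less active, and amplification can erase the difference. For instance, a short binding motif fused to a protein can shut that protein down even when it carries a mutation that ruins ordinary pairing. Constant proximity probably offsets its poor affinity, so the intended negative control behaves like a positive one.

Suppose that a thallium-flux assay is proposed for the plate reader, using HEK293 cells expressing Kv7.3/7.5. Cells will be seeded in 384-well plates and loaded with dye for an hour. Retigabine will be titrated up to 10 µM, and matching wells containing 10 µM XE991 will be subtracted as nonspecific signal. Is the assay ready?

The subtraction assumes that inhibited wells contribute no target activity. Like the mutated motif, the channels may be merely impaired, with retigabine providing the boost. Real signal would be subtracted and the opener underrated.

In voltage clamp, 10 µM XE991 removes only about half of Kv7.3/7.5 current, and retigabine can raise the rest above the untreated level. Kv7.4 shows little rescue. Evidence across labs is inconsistent, and flux assays may differ, so validate first.

1. Compare blocked wells with untransfected cells, both at the highest retigabine dose.
2. Include Kv7.4 cells as a sensitive reference.
3. If excess flux remains, titrate XE991 upward or use untransfected cells as background.
4. Call a response nonspecific only if it survives verified near-complete block or appears without the channel.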